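# Choosing a lipid for CdiA cleavage in BamA proteoliposomes

In BamA proteoliposomes, self-cleavage of the toxin protein CdiA can be undetectable in E. coli polar lipid extract yet efficient in DMPC (14:0 phosphatidylcholine, PC). Choosing extract because it supports Bam-catalysed barrel folding can therefore make working proteins look inactive. A lipid validated for one activity is not thereby validated for another.

At 25 °C, saturated C10 and C12 PCs work less well than DMPC. Saturated C16 and C18 PCs, unsaturated PC, and short-chain phosphatidylglycerol or phosphatidylethanolamine give no detectable cleavage.

In DMPC, cleavage above background requires binding to BamA's extracellular surface, but not normal lateral gating. Why other lipids fail is unknown. DMPC may suit CdiA because its thickness resembles the outer membrane's. Alternatively, it may simply be easier to penetrate, or yield more folded, outward-facing BamA.

## Procedure

1. Mix 40 µl of sonicated 20 mg/ml DMPC with 200 µl of 10 µM refolded BamA in Tris-buffered saline (TBS, pH 8.0) containing 0.03% dodecyl maltoside. Prepare empty liposomes in parallel.
2. Dilute with 8 ml of TBS, leave on ice for 30 minutes, ultracentrifuge for two hours, and resuspend in 200 µl. Sonicate until translucent.
3. Incubate 1 µM CdiA fragment, diluted from urea, with about 2.5 µM reconstituted BamA for four hours at 25 °C. Hold the temperature steady, since DMPC melts near 24 °C.
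4. Measure the fraction cleaved by immunoblot. As specificity controls, CdiA's receptor-binding mutant W1519A should fall to background and a cleavage-site mutant should stay intact.

Expect over 70% cleavage. The costs are a background of about 10% without BamA and a lipid foreign to E. coli.

## Other systems

This behaviour holds for an EC93 CdiA fragment lacking the YP domain, in vesicles without lipopolysaccharide. DMPC also works with the full BamABCDE complex. The lipid ranking is qualitative, and another temperature or CdiA–receptor pair might change it.

For a similar system, try DMPC first. A small screen takes a day or two and is worthwhile before you trust a negative result:

Compare DMPC, a shorter PC and your usual lipid, each with and without receptor, at zero and four hours. Where cleavage fails, check receptor recovery, folding and orientation. If everything fails, check the proteins and their binding. If empty vesicles give nearly as much cleavage, change the lipid or temperature.

## Which to use

Keep polar extract for barrel-folding assays and detergent pull-downs for binding alone. Cell competition assays need no lipid change, because CdiA kills E. coli with native membranes. For reconstituted cleavage with BamA, use DMPC unless another lipid gives receptor-dependent cleavage and better suits your question.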